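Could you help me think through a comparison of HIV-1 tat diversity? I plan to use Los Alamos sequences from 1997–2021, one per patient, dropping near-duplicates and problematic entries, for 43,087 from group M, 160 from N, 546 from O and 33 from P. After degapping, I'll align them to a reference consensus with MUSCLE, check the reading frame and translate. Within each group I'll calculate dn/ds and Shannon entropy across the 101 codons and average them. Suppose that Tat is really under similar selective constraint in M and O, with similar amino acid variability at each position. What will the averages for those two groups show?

If I imagine ending up with a false difference between M and O despite clean sequences and intact reading frames, my first suspect is the roughly eightyfold gap in sample size. M will reveal rare residues that O misses. But entropy weights residues by frequency, and its downward bias is approximately the number of residue types minus one, divided by twice the sample size. With five to ten types and 546 sequences, that is roughly 0.004 to 0.008 nats, against likely averages of a few tenths. That is too small to matter. Likewise, dn/ds is a ratio of rates per site, so more sequences mainly improve its precision. The concern is more serious for N and especially P, where so few infections are known that I would check whether those entries really are independent patients.

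Next I work back to the alignment. A frame check can pass even when codons sit in the wrong columns, and O is distant from an M-like consensus, particularly in the second exon. Still, the comparisons are within groups, so a consistent offset changes position labels more than average diversity. A substantial distortion would require inconsistent alignment across a sizeable stretch, and I would expect only a few troublesome columns. Inspecting the protein alignment and excluding gaps and positions after stops should settle that.

Finally, tat overlaps rev and env, which suppresses some synonymous changes and can inflate dn/ds. Both groups share that arrangement and both are well diversified, so it affects the absolute values much more than their comparison.

I therefore expect M and O to show similar mean entropy and broadly similar dn/ds, with M perhaps fractionally higher in entropy and O less precisely estimated. I would calculate the ratio from averaged dn and ds, so that codons with almost no synonymous change cannot dominate. M's much larger collection will reveal more rare variants without appreciably raising either average.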